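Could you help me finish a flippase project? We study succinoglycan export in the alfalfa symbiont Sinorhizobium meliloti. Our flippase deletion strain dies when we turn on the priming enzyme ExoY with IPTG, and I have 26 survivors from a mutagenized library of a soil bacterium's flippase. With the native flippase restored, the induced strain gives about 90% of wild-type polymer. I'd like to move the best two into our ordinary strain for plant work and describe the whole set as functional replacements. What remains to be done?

Polymer output measured with an efficient flippase does not tell you how much flippase activity a cell needs to survive. Your 90% therefore does not mean that the variants face only a tenth more work in the ordinary strain. They may sit just above the survival threshold, and a limiting later step could hide a much larger difference in precursor supply. These explanations are unproven, but you can test transfer directly.

1. Discard survivors that make no succinoglycan, and retransform the remaining alleles. This establishes rescue under your IPTG conditions only.
2. Measure polymer per cell mass against both wild type and the selection strain carrying the native flippase. Compare colony size and cell shape too. Low yield warns of marginal function.
3. Build the strain that will decide the matter, with exoY under native control and an inducible native flippase at another site. Keep that copy induced while placing each variant at the native flippase locus, preserving the promoter and ribosome-binding site. Otherwise, construction itself may select suppressors.
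4. Plate serial dilutions with and without inducer, alongside native and unmutated foreign flippase controls. Record colony size, and divide uninduced by induced counts after correcting for dilution. A ratio near one with healthy colonies indicates rescue. Do this for every confirmed allele, since your best two cannot speak for the others.
5. Delete the inducible copy from strains that pass, so that leaky expression cannot explain growth, and confirm that they still make succinoglycan.

Choose strains for the plants only after that, and report rescue with induced and native exoY separately. Allow for losing most of the set. There is too little evidence across hosts and flippases to predict the fraction, although variants with normal yield and shape may do better.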